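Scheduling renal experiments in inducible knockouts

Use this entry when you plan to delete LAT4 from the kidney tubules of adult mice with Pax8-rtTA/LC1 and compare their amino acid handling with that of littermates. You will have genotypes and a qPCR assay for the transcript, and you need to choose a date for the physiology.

1. Give both genotypes 2 mg/mL doxycycline in 2% sucrose water for ten days, then again on days 28–30. This schedule removes about 90% of cortical LAT4 by week five.
2. Book physiology five weeks after the first dose. At two weeks, qPCR looks convincing, but roughly two thirds of cortical protein remains, so you could underestimate the defect.
3. Immunoblot cortical membranes separately, because medulla loses LAT4 earlier.
4. Normalize to β-actin and calculate loss as 1 − knockout/control. Begin functional tests when protein and mRNA are both down about 90%.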